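Until enough time has passed, a slow success and a failure give the same reading. Morpholinos, synthetic molecules that redirect RNA splicing, act within days in flat cultures but can gain effect for weeks in lab-grown retina, possibly because entry and RNA turnover are slow. Sampling on the faster schedule makes a good one look poor.

Similarly, some rats learning to press for nicotine favour the drug lever only later, when doses cost more presses, perhaps because random pressing initially suffices. An early cut counts them as non-learners. In each case the deadline helps to decide the verdict.

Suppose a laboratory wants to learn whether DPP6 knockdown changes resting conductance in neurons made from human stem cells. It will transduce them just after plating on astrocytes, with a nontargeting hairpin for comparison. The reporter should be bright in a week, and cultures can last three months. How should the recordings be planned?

These cells also change over time, and have no established deadline. Recording at first fluorescence would resemble the early harvest or the early cut, and might wrongly suggest that DPP6 is dispensable.

Mouse cerebellar granule neurons give grounds for that suspicion. They are electrically unsettled at 8–10 days, and knockdown changes conductance much more after about two weeks, probably through maturation. They should be recorded at days 14–18, since age-matched controls cannot recover an effect still to come.

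The human window must be found separately. Pilot both groups every two weeks, looking for strong repetitive firing and a plateau in control resting potential and input resistance. Fix the window on that plateau, then interleave the main comparison within it.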